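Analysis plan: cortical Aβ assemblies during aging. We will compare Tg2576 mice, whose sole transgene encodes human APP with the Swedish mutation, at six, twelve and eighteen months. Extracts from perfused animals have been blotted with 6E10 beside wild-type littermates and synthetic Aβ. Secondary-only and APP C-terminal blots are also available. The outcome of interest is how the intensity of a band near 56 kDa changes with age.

An additional tau-only control is warranted when animals express human tau alongside APP, because tau transgenic brain may give a 6E10 band near 55 kDa without human Aβ. Tg2576 mice carry no human tau, so wild-type littermates are the appropriate negative control and the standard analysis applies. We will confirm that the band is absent from wild-type lanes and from the secondary-only and C-terminal blots. We will then normalize its intensity to total protein and compare ages, treating each mouse as one replicate and reporting the band as a putative Aβ assembly.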